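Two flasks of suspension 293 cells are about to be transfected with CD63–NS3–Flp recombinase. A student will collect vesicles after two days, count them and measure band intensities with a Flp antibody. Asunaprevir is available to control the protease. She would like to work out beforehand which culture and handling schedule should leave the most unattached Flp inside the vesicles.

Follow one fusion molecule. If cut before sorting, its Flp loses the anchor and is rarely packaged. If cut after sorting, it leaves free Flp inside. If never cut, it stays tethered.

Let L be the molecules loaded per vesicle, c the fraction cleaved by isolation, and w the fraction of the remainder cleaved afterward. Then:

Free Flp per vesicle = L × [c + (1 − c)w].

Inhibiting and later washing protects L, pushes c toward zero and relies entirely on w. Yet w is effectively zero, even with 72 hours at 22 or 37°C, for reasons still unknown. The expression reduces to L × c, so release must happen during production.

She should therefore culture without asunaprevir. NS3 appears slow enough to preserve useful loading while c rises. A small 3 µM culture serves only to mark the fusion band. After cold isolation, she estimates c as free/(free + fusion) and L × c, in relative units, as free signal per particle.

These expectations come from Cre blots, so she should check w for Flp by warming one aliquot.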